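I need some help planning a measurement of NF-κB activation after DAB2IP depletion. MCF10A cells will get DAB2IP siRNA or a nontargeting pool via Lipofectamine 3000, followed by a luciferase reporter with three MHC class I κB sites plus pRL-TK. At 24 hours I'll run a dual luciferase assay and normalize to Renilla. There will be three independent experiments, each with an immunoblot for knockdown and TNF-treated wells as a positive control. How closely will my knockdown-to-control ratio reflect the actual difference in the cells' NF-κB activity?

Firefly luciferase accumulates when NF-κB binds the κB sites and drives transcription. Because the enzyme lasts a few hours, the signal reflects activity over the preceding several hours, averaged across the cells that took up plasmid. Renilla comes from largely the same cells, so dividing by it corrects for differences in delivery, cell number and lysis.

Lipid and nucleic acid can stress cells and raise basal NF-κB activity, but both arms receive the same treatment. The main thing that could distort the ratio is an effect of knockdown on Renilla itself, since DAB2IP also restrains Ras signalling and the TK promoter is not perfectly constant. However, general changes in expression affect both luciferases and largely cancel. It would take a sizeable, selective change in TK activity to mislead you, and nothing here gives a particular reason to expect one. A consistent large shift in the raw Renilla counts would alert you to it.

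Your ratio should therefore be a good approximation of the relative NF-κB transcriptional activity at the degree of knockdown you achieve. Calculate it within each experiment, then report the geometric mean and spread of the three. As a rough guide, a twofold change should be clear, while a 10–20% change may be lost in variation. The immunoblot will establish depletion, and the TNF wells will show that the reporter responds and has room to rise.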